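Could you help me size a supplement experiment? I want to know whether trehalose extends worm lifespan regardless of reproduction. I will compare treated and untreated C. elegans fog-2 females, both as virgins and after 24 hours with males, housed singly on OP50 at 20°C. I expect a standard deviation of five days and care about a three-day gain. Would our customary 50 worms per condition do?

Your animals make no sperm of their own, which changes how many will die of old age. Over half of the virgins may rupture through the vulva, while hardly any dry out on the wall. A day of mating largely prevents rupture, but about half then succumb to internal hatching. Fifty worms could therefore yield only about 20 age-related deaths.

For each treated-versus-control comparison, 80% power at two-sided 5% significance takes about 16 × (5 / 3)², or 45 deaths per condition. Expect 40–45% retention and divide by 0.40, giving about 115 females. For mated conditions, divide again by your mating success rate.

Laboratories report mixed results, and your supplement could alter these losses, so check all four conditions in a pilot followed until every worm dies. Define rupture beforehand, date each loss, and tabulate causes by condition.

Describe the retained lifespans as conditional on avoiding rupture and hatching. Then reanalyze with both counted as deaths, since trehalose might change which animals get excluded.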